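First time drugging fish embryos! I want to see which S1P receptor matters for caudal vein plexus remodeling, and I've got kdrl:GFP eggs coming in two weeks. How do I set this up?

I'd compare antagonists, with S1pr1 as the leading candidate, but their mammalian labels can mislead in zebrafish.

1. Make stocks of TY52156 (sold for S1PR3, but acts on fish S1pr1), VPC23019 (apparently broad in fish) and Ex26 (mammalian S1PR1). JTE-013 may not block fish S1pr2, so test that receptor genetically.
2. Pilot TY52156 at 100 µM, VPC23019 at 50 µM and Ex26 at 1, 3, 10 and 30 µM against matched DMSO, using ten dechorionated embryos per well in 1 mL E3 at 28.5°C.
3. Start at 24 hours post fertilization to include sprouting, or 32 to focus on remodeling. Much earlier S1pr2 blockade disrupts heart formation.
4. Image at 48 hours, scoring plexus area and intervascular spaces blind. Check circulation before anesthetizing, since poor flow alone impairs remodeling.
5. Repeat tolerated doses across three clutches.

Fish selectivity is provisional, so before naming a receptor, inject each receptor's mRNA separately and see which overexpression phenotypes your drug rescues. Confirm hits with mutants or F0 CRISPR, and treat negatives as inconclusive. If your eggs are being shipped, check they'll arrive young enough.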